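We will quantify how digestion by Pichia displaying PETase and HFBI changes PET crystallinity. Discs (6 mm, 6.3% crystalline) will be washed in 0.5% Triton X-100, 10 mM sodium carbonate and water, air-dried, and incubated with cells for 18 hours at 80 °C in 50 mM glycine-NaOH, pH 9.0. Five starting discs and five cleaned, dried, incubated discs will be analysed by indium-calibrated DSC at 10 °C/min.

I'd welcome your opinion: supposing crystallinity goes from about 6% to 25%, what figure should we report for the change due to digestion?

A before-and-after DSC comparison assumes that the polymer would stay unchanged without digestion. That holds well for PET that is already highly crystalline, or is kept well below its glass transition, as in an incubation at 30 °C. These discs meet neither condition. They are nearly amorphous, and PET's glass transition, roughly 75 °C when dry, falls by around ten degrees or more in water. Eighteen hours in buffer at 80 °C lets the chains move and crystallize, and this annealing could plausibly supply the entire rise to 25%.

The comparison also assumes an active catalyst. Ordinary PETase unfolds at roughly 45 to 50 °C, and surface display is unlikely to protect it at 80 °C. A mass balance shows how much activity would be needed: raising crystallinity from 6% to 25% solely by removing amorphous material requires dissolving about three quarters of each disc. A rapidly denatured enzyme would remove almost none.

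The roughly 19-point increase should therefore not be reported as due to digestion. It most likely reflects thermal crystallization, with a digestion contribution near zero, although this design cannot measure that contribution. The experiment should be run near 30 °C, alongside discs incubated with buffer alone and with cells lacking PETase, all cleaned and dried identically. The figure to report is the difference between digested discs and those incubated with PETase-free cells, with mass loss or released products confirming hydrolysis. A buffer-only incubation at 80 °C would directly test the explanation for the original rise.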